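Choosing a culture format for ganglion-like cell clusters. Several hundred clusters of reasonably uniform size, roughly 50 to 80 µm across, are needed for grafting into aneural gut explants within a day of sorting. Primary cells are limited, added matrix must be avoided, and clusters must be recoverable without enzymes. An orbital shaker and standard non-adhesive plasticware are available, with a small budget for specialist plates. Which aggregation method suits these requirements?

Use a non-adhesive microwell plate, such as AggreWell 400. One well of the 24-well version holds about 1,200 clusters, with size set by cell input and no matrix needed.

Start at 100 to 200 cells per microwell, or 120,000 to 240,000 per well, and check diameters in a pilot. Treat with anti-adherence rinse, spin out bubbles, wash, then seed evenly and centrifuge at 100 g for three minutes. Leave undisturbed for 18 to 24 hours and flush out gently with a BSA-coated wide-bore tip.

If cells are scarcer, cast agarose microwells from a mould with a few hundred recesses, which needs only about 25,000 to 60,000 cells. The shaker is the cheapest fallback, but sizes vary more and sieving wastes cells. If embryonic avian enteric cells form oversized clusters on the shaker, test a smaller volume at about 1 million cells/ml, since crowding can give smaller, more numerous aggregates.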